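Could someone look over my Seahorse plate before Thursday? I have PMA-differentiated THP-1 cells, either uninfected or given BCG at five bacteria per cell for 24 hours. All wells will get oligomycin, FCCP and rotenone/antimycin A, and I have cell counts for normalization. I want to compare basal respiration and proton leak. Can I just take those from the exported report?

The report subtracts each well's final oxygen consumption from its earlier readings, which assumes that the background never changes. At your bacterial dose, FCCP followed by rotenone/antimycin A can drive that background up, even above baseline. Infection then looks more suppressive than it is, and both your parameters can come out negative.

Load port B with vehicle instead of FCCP in half the wells of each group, allowing six or more per half. Keep the other ports and the timing identical.

After normalizing, average the lowest post-rotenone/antimycin readings from the vehicle wells, separately for BCG and uninfected cells. Call that NM.

- Basal respiration = last baseline − NM
- Proton leak = lowest oligomycin reading − NM

The halves should overlap until port B fires, and leak should land between zero and basal respiration. An oxidative burst is the likely explanation, though the evidence is slim. Your own plate will show whether it matters, because if the halves also finish together, you can use the exported values.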